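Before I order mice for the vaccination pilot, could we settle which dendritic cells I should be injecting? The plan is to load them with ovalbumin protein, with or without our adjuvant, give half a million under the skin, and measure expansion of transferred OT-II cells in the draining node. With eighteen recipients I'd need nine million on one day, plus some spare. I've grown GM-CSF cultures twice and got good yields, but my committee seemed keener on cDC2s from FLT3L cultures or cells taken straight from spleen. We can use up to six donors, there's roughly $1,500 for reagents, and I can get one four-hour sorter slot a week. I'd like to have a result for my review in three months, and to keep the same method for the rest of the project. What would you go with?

I'd go with cDC2s from FLT3L cultures, enriched with magnetic beads. They suit OT-II priming, scale well and free you from the sorter schedule.

- Use two donors for a practice run and four for the pilot, all sex-matched C57BL/6. Expect roughly 40 million marrow cells per mouse from femurs and tibias. Remember that you'll also need congenically marked OT-II donors.
- Culture at 1.5 million cells/ml in complete RPMI with 100 to 200 ng/ml FLT3L for eight or nine days, disturbing them as little as possible. Provisionally allow 1.5 to 2.5 million purified cDC2s per donor.
- Deplete B220+, XCR1+ and CD115+ cells, working cold because CD115 is labile. About half the usual cDC2 gate can be CD115+ CX3CR1+ precursors, which capture protein avidly but prime poorly in culture. Remove them before loading, or your adjuvant may mature them and leave your groups with different cDC2 doses.
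- Check CD11c, MHCII, SIRPα and CD24 by flow, and confirm in the practice run that the beads leave CD115-negative, CX3CR1-negative cells. You'll need about 15 to 35 µg FLT3L overall. That plus beads should fit your budget if you have the staining antibodies, but get quotes first.
- Load overnight with 100 µg/ml ovalbumin, with or without adjuvant, and wash three times. Buy low-endotoxin ovalbumin, because ordinary grades activate the control DCs and can hide your adjuvant's effect. Check maturity with CD83.
- Transfer about a million dye-labelled OT-II cells a day before the DCs, and harvest nodes three to four days after vaccination. Include an unloaded DC group, and measure absolute OT-II numbers as well as division.

Spleen cDC2s are better for a small confirmatory experiment. Six untreated donors would give only a few million at best, and they survive overnight loading poorly. GM-CSF gives the easiest yields, but its mixture of macrophages and DCs is harder to defend for a whole project, so I'd choose it only to model monocyte-derived vaccines.

Do the practice run in month one and the pilot in month two, leaving a month spare. Yields may well fall short of nine million plus spare. If so, drop to 250,000 cells per recipient in every group, which should still drive OT-II division and lets you keep the method.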